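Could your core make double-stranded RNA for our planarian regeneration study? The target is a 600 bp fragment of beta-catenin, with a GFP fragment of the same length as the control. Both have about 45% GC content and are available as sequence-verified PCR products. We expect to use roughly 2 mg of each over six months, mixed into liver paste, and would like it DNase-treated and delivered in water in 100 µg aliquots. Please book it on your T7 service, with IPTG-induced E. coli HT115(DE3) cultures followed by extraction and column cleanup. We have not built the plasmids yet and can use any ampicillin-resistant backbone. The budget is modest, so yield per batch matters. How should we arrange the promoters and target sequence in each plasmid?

You need about twenty aliquots of each RNA. Induced HT115 cultures might give around one to a few milligrams of double-stranded RNA per litre before cleanup, so allowing for losing half, this is a job of a few litres per construct. That is manageable without an elaborate design.

The main choice is between opposing promoters and a single promoter driving a hairpin. A hairpin pairs efficiently because its two halves are tethered, but a 600 bp inverted repeat is harder to clone, verify and maintain. At your scale, one failed cloning round would probably cost more than any extra culture it saved.

Opposing polymerases could interfere with each other, but each crosses 600 bases in a few seconds, and both strands should still accumulate abundantly. Concentrated in the same small cell, they should pair readily during several hours of induction. HT115 lacks RNase III, so the duplex should outlast unpaired RNA. Neither your moderate GC content nor the fragment length raises a concern, and I would not expect either fragment to harm the bacteria.

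Read-through is the larger drain. Without terminators, polymerase continues into a backbone about four times as long as your insert, so much of its output can be vector sequence. That wastes nucleotides, occupies column capacity and inflates the apparent dose. Terminators are imperfect, but should remove much of this waste for almost no cost. Host RNA can also inflate absorbance readings, and DNase will not remove it.

I would put one copy of each fragment between two inward-facing T7 promoters, with a T7 terminator beyond each end, oriented to stop the polymerase that has just crossed the insert. Use the same high-copy, ampicillin-resistant backbone for both, such as T444T. Sequence the finished cassettes, then quantify the duplex band from a small first preparation against a gel standard to set the culture volume and aliquots. I am confident this arrangement will supply your study, though the yield per litre could be off severalfold.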